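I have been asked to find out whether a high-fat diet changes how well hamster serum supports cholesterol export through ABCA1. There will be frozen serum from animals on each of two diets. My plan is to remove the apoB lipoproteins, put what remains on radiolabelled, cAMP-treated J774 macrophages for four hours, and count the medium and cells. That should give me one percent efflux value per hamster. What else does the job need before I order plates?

It needs untreated cells for every serum. With C57BL/6 mouse serum in this assay, cAMP adds two percentage points or less, at most about a fifth of the total. Most efflux happens without it, and similar totals can hide different responses to cAMP. I can't assign the mouse figure to hamsters, but the extra wells are cheap, so I'll measure their increment directly.

First, I'll precipitate apoB lipoproteins with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4. The supernatant goes on at 2.8%, equivalent to 2% serum.

Next, I'll pretreat labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP. Each serum gets triplicate four-hour wells under both conditions. The same plate needs serum-free blanks and lipid-free apoA-I, also under both.

Percent efflux is 100 × medium counts / (medium + cell counts). After subtracting each condition's own blank, I'll take treated minus untreated for each hamster. Negative differences stay in, since dropping them would push the average up.

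Efflux to apoA-I should rise severalfold with cAMP. If it hardly moves, I'll sort out the cells or induction before going further. If it rises properly, a serum increment near zero is no reason to blame induction.

Subtracting two similar numbers makes well noise important. I'll estimate the standard error as sqrt(s1²/n1 + s2²/n2 + sb1²/nb1 + sb2²/nb2), where s is the standard deviation and n the well count for the two serum conditions and their two blanks. The diet comparison uses hamsters as replicates, and a pilot will tell me how many wells and animals can resolve a fraction of a point.

I'll order plates for both conditions and report the increment in percentage points as my ABCA1 proxy, with both totals beside it.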